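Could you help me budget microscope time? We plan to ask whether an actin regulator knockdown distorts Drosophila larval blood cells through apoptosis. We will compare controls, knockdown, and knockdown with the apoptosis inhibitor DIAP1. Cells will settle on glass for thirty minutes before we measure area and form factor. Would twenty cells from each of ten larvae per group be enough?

That depends on whether your groups differ in another quantity that sways the shape score. If so, more replicates will only make a misleading difference more precise. Hearing tests offer an example: people asked whether a tone rises or falls answer partly by its overall height, so falls reaching high pitches get called rises however many trials are run.

I would suspect cell size. In fly intestinal stem cells, DIAP1 on its own can cause enlargement, for reasons not established, and larger cells are more convoluted irrespective of genotype. I don't know that blood cells behave likewise. If they do, you could blame the knockdown for distortion introduced by your inhibitor.

Book a pilot first, adding larvae of the same age with DIAP1 alone. Compare area distributions, and calculate the Spearman correlation of form factor with area in each genotype. If areas agree or shape is unrelated to area, skip size matching. Otherwise, budget for enough cells within a shared size range, remembering that large control cells may be scarce. Estimate replicate numbers from variation among larval medians, and keep all four genotypes, since lingering enlargement must be judged against DIAP1 alone.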